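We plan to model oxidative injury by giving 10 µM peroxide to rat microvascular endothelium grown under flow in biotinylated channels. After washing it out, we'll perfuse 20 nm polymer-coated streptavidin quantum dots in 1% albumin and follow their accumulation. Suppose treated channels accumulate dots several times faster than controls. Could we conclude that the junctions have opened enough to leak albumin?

**Best answer:** Peroxide altering the dots' fluorescence is an unlikely problem, given your washout.

The weak step is arguing that wherever something big gets across, something smaller must follow. Two substances using different pathways can change independently, so the big one may tell you nothing about the small one.

Albumin-sized tracers cross these cultures at junctions, but the dots seem to cross cell bodies, and even at rest show roughly four times the apparent permeability. This peroxide dose can raise dot flux severalfold with little change in protein flux, possibly by stripping the glycocalyx, although it may have other effects. You could therefore announce a junctional leak that isn't there.

An argument from size needs a common route. To test your claim, run 0.1 µM FITC-avidin, which is albumin-sized, in treated and control channels, flushing and imaging every two minutes for twenty minutes. Map both tracers against cell outlines, and check the glycocalyx with lectin. Conclude that junctions have opened only if avidin permeability rises and its deposits follow the cell borders.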